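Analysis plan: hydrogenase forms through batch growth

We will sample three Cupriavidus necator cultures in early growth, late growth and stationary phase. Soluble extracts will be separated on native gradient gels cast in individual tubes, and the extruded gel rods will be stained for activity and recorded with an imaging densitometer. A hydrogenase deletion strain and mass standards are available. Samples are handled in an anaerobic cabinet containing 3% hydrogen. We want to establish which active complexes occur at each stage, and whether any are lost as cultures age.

The primary inventory will come from rods stained under 100% H2. Rods depend on dissolved gas just as slab gels do. At room temperature, its concentration is approximately 0.8 mM times the hydrogen partial pressure in atmospheres, so the cabinet provides only about 24 µM. Hydrogen serves as substrate and helps reactivate oxidized [NiFe] enzymes, and complexes differ in how much they need. Cabinet staining could thus erase a major peak and make an intact complex seem to vanish with age.

1. We will run each extract, including the deletion control, on paired rods under chilled, anoxic conditions with equal protein loads.
2. Inside the cabinet, we will seal one rod from each pair in a clear, gas-tight tube containing anoxic buffer and 1 mM benzyl viologen, leaving ample headspace.
3. We will flush these tubes with 100% H2 at a safely vented station and maintain that atmosphere throughout staining.
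4. We will image the unopened tubes at intervals until no additional peaks develop.
5. We will stain the partner rods under cabinet gas with the same dye for the same time. Peaks seen only under pure hydrogen will be classed as needing high hydrogen and retained in the inventory.
6. We will record the apparent mass of every peak absent from the deletion control, however weak, and excise it for mass spectrometry. Compositions will be proposed from summed subunit masses, allowing repeated subunits. They will remain provisional because complexes can migrate together and small subunits can escape detection.
7. We will report disassembly only if subunit distributions along sliced rods also shift between stages.

Support for this hydrogen effect is qualitative and limited to one cyanobacterial enzyme, and its mechanism is unresolved. The paired rods will test it in our organism. Some subcomplexes may form during electrophoresis, and any claim about activity in living cultures will require assays at physiological hydrogen pressures.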